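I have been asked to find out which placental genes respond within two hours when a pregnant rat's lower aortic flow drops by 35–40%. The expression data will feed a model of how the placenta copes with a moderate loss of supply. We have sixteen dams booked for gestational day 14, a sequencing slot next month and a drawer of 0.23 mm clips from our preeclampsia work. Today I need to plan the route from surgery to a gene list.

My gene list will describe whatever insult I actually deliver, so the gap comes first. The clips in the drawer would remove roughly 85% of distal aortic flow on placement. I would be sequencing the response to near occlusion and feeding it into a model of moderate shortage. The familiar 40% figure cannot justify them, since pressure and late tissue perfusion are different from immediate aortic flow.

I will order 0.38, 0.43 and 0.48 mm spacers and try the middle one first. That starting value rests on older calibration, so I need pilot dams before committing the sixteen.

In each pilot, I will seat a transit-time probe below the clip site, between the renal arteries and the iliac bifurcation. With anesthesia steady, I will record ten minutes unclipped and five minutes clipped, then compute 100 × (1 − flow after / flow before). Above 40%, I widen slightly, and below 35%, I narrow slightly, because flow responds nonlinearly.

Only once the gap is settled will I collect clipped and sham placentas for sequencing.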